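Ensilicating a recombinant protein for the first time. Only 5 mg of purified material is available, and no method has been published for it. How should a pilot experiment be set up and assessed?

Spend about 1.5 mg on a small screen, after rehearsing with lysozyme. Check the whole construct's isoelectric point first, because positively charged proteins ensilicate most readily. Acidic or near-neutral ones can give almost no powder in Tris, even when fused to a basic domain.

- Exchange the protein into 50 mM Tris, pH 7 to 7.5, at 1 mg/mL. If it is acidic or near-neutral, try 50 mM glycine, pH 7.4, with Tris as a separate comparison, since glycine may not suit every protein. Glycine barely buffers here, so watch the pH.
- Stir equal volumes of TEOS and water with about 1 µL of concentrated HCl per mL of mixture until it forms one clear phase, usually 30 to 60 minutes. Cool and use promptly.
- Add 1, 2 or 4 µL to duplicate 100 µL protein samples, including protein-free blanks. Mix gently for 20 minutes.
- Centrifuge, keep the supernatants, wash, and air-dry in the tubes for 24 to 48 hours.
- Release for about an hour in equal volumes of Tris buffer and 190 mM sodium fluoride at pH 4, then desalt. This generates HF, so use plastic, a fume hood and your local HF precautions.

Measure capture from the protein left in the supernatant, integrity by SDS-PAGE, and function by activity or binding. Test free protein in release buffer beforehand, since it may not tolerate that step.

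Repeat the best condition and heat the powder alongside unprotected protein, both dried and in solution, under conditions that inactivate the solution. Judge success by the fraction of starting activity recovered.

If capture is poor in both buffers, try Tris with 20 mM calcium chloride. Magnesium can give precipitate while leaving most protein behind. If release destroys activity, switch to drying in trehalose.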